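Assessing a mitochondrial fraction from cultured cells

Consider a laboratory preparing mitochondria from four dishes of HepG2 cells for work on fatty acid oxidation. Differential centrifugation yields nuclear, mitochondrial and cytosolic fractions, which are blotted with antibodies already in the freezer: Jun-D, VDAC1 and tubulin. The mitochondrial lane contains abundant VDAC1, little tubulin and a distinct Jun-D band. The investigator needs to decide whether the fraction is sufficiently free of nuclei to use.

The decision requires a different antibody. Jun-D and its relative c-Jun occupy mitochondria as well as nuclei in some human cells, including HepG2. Even a clean fraction can therefore contain them, and further centrifugation sacrifices yield while the band persists. Nuclear carryover should be judged by a structural chromatin protein, histone H3.

Load equal amounts of each fraction, about 15–20 µg. Because H3 migrates near 17 kDa, stop the gel before the dye front leaves it, and preferably transfer to a 0.2 µm membrane. First verify a strong H3 signal in the nuclear lane. Then accept the mitochondria if VDAC1 is enriched, tubulin is faint, and a long exposure reveals little or no H3, regardless of Jun-D. A definite H3 band calls for another low-speed spin or gentler homogenization.

CREB, STAT3 and RelA are poor replacements, since they too have been reported in mitochondria. Localization may vary with cell type, so compare any alternative marker with H3 in the cells being used. Endoplasmic reticulum and other co-sedimenting organelles need separate tests.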